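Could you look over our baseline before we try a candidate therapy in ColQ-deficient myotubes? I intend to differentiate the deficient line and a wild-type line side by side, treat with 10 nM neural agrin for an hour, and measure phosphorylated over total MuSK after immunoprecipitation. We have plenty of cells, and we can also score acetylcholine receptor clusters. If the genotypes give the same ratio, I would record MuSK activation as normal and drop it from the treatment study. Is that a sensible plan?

Your ratio will come from two steps that reach different sets of receptors. Agrin stimulates the MuSK on the cell surface, and then lysis releases MuSK from the whole cell for the antibody to collect. ColQ-deficient myotubes in culture have the normal total but about 40% less on the surface. Expect a normal-looking phospho/total ratio even though phosphorylation calculated per surface receptor is substantially raised. Your plan would discard a readout in which the genotypes differ.

Build the baseline this way.

1. Whenever you plate for phosphorylation, plate extra dishes of both genotypes. Give these no agrin, because activation can cause internalization.
2. Stimulate the main dishes and obtain phospho/total as you intended.
3. Treat the extra dishes, with the cells intact, with a biotinylation reagent that cannot cross membranes. Lyse them, save some input, and collect the labeled proteins with streptavidin.
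4. Blot the captured material for MuSK, its coreceptor LRP4 and transferrin receptor, normalizing the first two to the third. Measure total MuSK in the input.
5. Scale every value to wild type. Provided total MuSK is equal, divide relative phospho/total by relative surface MuSK. If those were 1.0 and 0.6, for instance, you would get about 1.7.
6. Record phospho/total, surface MuSK and the corrected value together.

Is this certain to give you a useful baseline? You can rely on it to show a surface difference that whole-cell blots miss. The corrected number, however, is an index, since you never measure phosphorylation in the surface fraction itself. Nor does a high value mean more output. Agrin-induced clustering is slightly lower without ColQ, closer to the uncorrected ratio, so a change in the index alone would not show that a treatment helps.

Keep MuSK in the treatment study, with all three values alongside your cluster scores.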